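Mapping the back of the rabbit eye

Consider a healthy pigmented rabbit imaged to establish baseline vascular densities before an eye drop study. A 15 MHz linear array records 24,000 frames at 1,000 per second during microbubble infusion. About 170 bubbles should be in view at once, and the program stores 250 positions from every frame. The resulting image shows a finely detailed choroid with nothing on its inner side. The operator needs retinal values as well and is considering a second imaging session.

The existing recording should be reprocessed before the animal is imaged again. Storing 250 positions imposes a brightness contest in which artifacts also take part. Weak retinal echoes probably lose to choroidal bubbles, clutter and noise, so even a ceiling well above the bubble count can remove the whole layer.

**Diagnosis.** Lift the ceiling while holding all other parameters fixed. Vessel-shaped structures in the retina, clearly above the vitreous background, show that the absence was computational. The effect has little formal validation and should be confirmed this way on each system. Spurious localizations make this image unfit for quantification.

**Measurement.** A usable map depends on suppressing false peaks before any are localized.

1. Correct motion using phase correlation.
2. Decompose ensembles of roughly 800 frames by singular values, rejecting the components before the curve's first inflection.
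3. Where tissue survives, add a temporal high-pass filter at about 50 Hz. Axial flow slower than v = c × cutoff / (2 × transmit frequency) is suppressed. With sound speed c at 1,540 m/s, this is around 2.5 mm/s, so reduce the cutoff if slower vessels matter.
4. Calculate the intensity standard deviation in a representative patch of vitreous and deduct it across the dataset.
5. Divide the signal by the sign of temporal frequency, treating flow toward and away from the probe independently.
6. Locate bubbles with a Gaussian point spread function, starting at 3 × 3 pixels and comparing sizes. Frames must not routinely meet any ceiling.
7. Join positions by optimal assignment, accepting tracks of 10 or more consecutive frames.

**Verification.** Look for a dark vitreous, separate layers and realistic counts that no setting has forced. Persistent absence calls for examining filter losses, sensitivity, perfusion and the plane, since rabbit retinal vessels occupy only a horizontal band. Meanwhile, describe them as not reconstructed with these settings.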